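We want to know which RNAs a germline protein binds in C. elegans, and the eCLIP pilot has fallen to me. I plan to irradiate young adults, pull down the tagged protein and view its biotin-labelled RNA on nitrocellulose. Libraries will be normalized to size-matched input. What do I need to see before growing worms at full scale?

I need equal amounts of irradiated and unirradiated worms, processed alike and compared in the excision region of my own membrane. Human-cell eCLIP gives about a tenth of the crosslinked signal without UV on some nitrocellulose, yet input-normalized enrichments generally agree across membranes. Worms could differ, so that is only my starting expectation.

If my control exceeds a fifth or so, a loose guide, I will also make libraries on a lower-background product and compare profiles. If it is merely faint beside a clear smear, I will scale up.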